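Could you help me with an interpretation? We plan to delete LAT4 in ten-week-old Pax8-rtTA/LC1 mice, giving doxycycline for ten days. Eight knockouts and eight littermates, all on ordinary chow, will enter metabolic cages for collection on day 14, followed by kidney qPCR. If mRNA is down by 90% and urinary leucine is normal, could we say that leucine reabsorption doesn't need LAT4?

That claim would rest on the activity being gone, and your plan shows only that you have told it to stop. Interventions often deliver less than they specify, and what survives can sustain a function that then looks independent of it. Speech researchers face this when software set to remove all natural variation from the vowels a speaker hears leaves about half, probably through tracking and filtering errors. Unchanged speech then cannot show that hearing is irrelevant.

Your qPCR is like their software setting, while the protein in the membrane is what the animal actually experiences. Tubular cells keep that protein for weeks. On day 14, expect roughly 70% of LAT4 to remain in cortex, where most amino acids are reabsorbed. Ordinary chow also leaves capacity to spare, so normal leucine could make you dismiss a transporter that matters.

I would move collection to days 35–36. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and again on days 28–30. By day 28, divide mice induced at the same age between isocaloric 18% and 40% casein diets. Afterward, immunoblot cortical membranes separately from medulla in those same animals. Interpret normal leucine excretion only if it holds on the high-protein diet, with about 90% of cortical LAT4 gone.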